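A tissue-specific knockout can look healthy when its Cre driver leaves part of the tissue undeleted. In mice, deleting Lsd1 throughout the intestinal epithelium with Villin-Cre JAX 021504 causes poor weight gain starting at 2-4 weeks of age and, in most animals, diarrhea by 12 weeks. The constitutive Robine Villin-Cre line, however, can leave Lsd1 undeleted in 10-40% of the epithelium, and those mice appear healthy when unchallenged. Using whichever Villin-Cre line is available therefore risks a false negative for whole-animal outcomes. The likely reason is that crypts escaping deletion keep making normal epithelium that compensates, although other differences, such as genetic background or housing, could also explain the contrast.

1. Choose the driver by stock number or allele before breeding the cohort. For lifelong, complete Lsd1 deletion, JAX 021504 is a workable choice, though the diarrhea may confound microbiota measurements. The tamoxifen-inducible Robine Villin-CreERT2 is a separate line that deletes Lsd1 completely in adults, which slows weight gain but causes diarrhea in only a minority.

2. Confirm deletion by staining sections of small intestine and colon for the target protein, alongside Cre-negative littermates. Look along the tissue for patches of crypts that still express it. A deletion PCR band shows only that some cells recombined.

3. Treat remaining patches as a limit on what you can conclude. A healthy mosaic mouse shows that partial loss is tolerated, but it cannot show that complete loss is harmless. How much undeleted tissue is enough to hide a phenotype isn't established.

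4. Results differ between labs, so check whether the driver matters in your colony. Raise small knockout cohorts with your current driver and a fully deleting one side by side, each with littermate controls, and compare weight and stool from 2 to 12 weeks of age. A deficit with only one driver means the choice matters, whatever the reason.

Whether mosaic deletion hides the effects of other genes, or hides microbiota and immune changes, isn't established, and deletion efficiency can vary with each floxed allele. A mosaic driver still reveals Paneth cell loss in crypts lacking Lsd1, and is fine for studying such local defects. For whole-animal questions, default to a driver that staining shows deletes your allele completely, and do not read a healthy mosaic knockout as evidence that the gene is dispensable.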